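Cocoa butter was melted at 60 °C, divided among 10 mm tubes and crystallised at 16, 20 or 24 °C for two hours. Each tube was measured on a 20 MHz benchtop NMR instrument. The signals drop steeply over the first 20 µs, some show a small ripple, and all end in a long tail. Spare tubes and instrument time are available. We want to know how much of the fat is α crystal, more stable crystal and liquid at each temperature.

Start from the protons. Their signals add, so each phase contributes in proportion to its proton count, with a shape set by molecular motion.

Chains in α retain some mobility and give a roughly Gaussian decay. Tighter packing in β and β′ strengthens dipolar coupling and produces a ripple, approximated by a damped sinc. These two forms cannot be separated here.

This suggests fitting one Gaussian, one sinc and one liquid term. However, real β/β′ crystals seem too varied for one sinc, and the Gaussian absorbs what remains. Up to about a quarter of the signal can become nonexistent α, enough to misidentify the dominant form in a partly solid tube.

Therefore β/β′ needs more freedom of shape and α needs less. Slow signals also need a longer record, so acquire about 100 µs of free induction decay (FID), followed by CPMG echoes covering the liquid decay. Model the whole record as a sum of these functions:

- α takes exp[−½(t/T)²], with 20 linearly spaced T values confined to 11–13 µs.
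- Oscillating β/β′ takes exp[−½(Bt)²]·sin(At)/(At), with 40 linearly spaced A values over 0.145–0.190 rad/µs.
- Remaining β/β′ takes exp(−t/T) over 17–45 µs.
- Semisolid takes exp(−t/T) over 50 µs–2 ms.
- Liquid takes exp(−t/T) over 2 ms–1.2 s.

Give each exponential family 100 logarithmically spaced values. Fix B by minimising residuals for well-tempered butter, expecting 0.060–0.067 µs⁻¹. Only amplitudes remain unknown, and none can be negative, so solve by non-negative least squares. Divide each class sum by the total, pooling both β/β′ families and listing semisolid separately.

For a check, fit the FID alone to S·exp[−½(t/T)²]·sin(At)/(At) + L·exp(−t/TL), with all parameters positive and free. The solid shape expands as 1 − ½M₂t², giving M₂ = 1/T² + A²/3. Expect about 0.007 µs⁻² for α and 0.014–0.016 µs⁻² for β/β′.

The fractions are semi-quantitative and validation is limited, so replicate the tubes and confirm representative ones by X-ray diffraction.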